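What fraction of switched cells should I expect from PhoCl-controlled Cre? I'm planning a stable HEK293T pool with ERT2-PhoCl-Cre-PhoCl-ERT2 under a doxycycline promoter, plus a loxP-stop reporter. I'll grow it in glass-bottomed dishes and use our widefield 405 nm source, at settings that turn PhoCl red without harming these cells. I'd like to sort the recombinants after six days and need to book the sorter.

Best answer. Most people would ask about the light dose first, but yours already converts PhoCl and spares the cells.

I would look at the two tethers, each with its own release point. Anything held that way stays held until both let go. When release is chancy, much of the stimulus is spent making half-released molecules, which may be no more useful than untouched ones.

In your construct, a molecule cut once still carries an ERT2 that keeps it out of the nucleus. That is a reasonable guess at why this layout can turn red in stable, inducible HEK293T cells while giving no detectable light-induced recombination. It remains a guess, because the failing version also has a clipped Cre N-terminus, and the layout might work at other expression levels. Still, your sort could well collect next to nothing.

Before booking, change to Cre-PhoCl-ERT2-ERT2, with full-length Cre at the very start and a short glycine-serine linker between the anchors. You keep two anchors and need only one cut. Expect some switching in darkness too: in strong expressers, light may give only about twice the background. To hold that down, try low expressers and a 24-hour doxycycline pulse starting at 2-10 nM. Wash it out and illuminate straight away, since the protein is gone in about a day. Run a small pilot with doxycycline-only dishes, read it after five to six days, and use that yield to plan the sort.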